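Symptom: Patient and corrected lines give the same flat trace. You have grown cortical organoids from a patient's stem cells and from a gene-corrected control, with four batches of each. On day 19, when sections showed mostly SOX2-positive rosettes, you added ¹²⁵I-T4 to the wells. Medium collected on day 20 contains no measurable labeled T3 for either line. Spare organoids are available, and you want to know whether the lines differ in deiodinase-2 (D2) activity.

T3 reaches the medium only if it escapes both the cell and degradation by deiodinase-3 (D3). Precursor-rich organoids can therefore look negative while containing active D2. Retention is a possible but unproven reason.

Compare enzyme capacity in sonicates instead, piloting these conditions. Sonicate washed, exactly age-matched pools on ice in 0.1 M phosphate, 1 mM EDTA, and 0.25 M sucrose. Save a protein aliquot before adding dithiothreitol to 20 mM. Each 200 µL reaction needs 50–100 µg protein, 1–2 nM T4, about 100,000 cpm freshly purified outer-ring ¹²⁵I-T4, and 10 nM unlabeled T3 to shield the product from D3.

After 1–3 hours at 37°C, extract everything with two volumes of cold methanol, spin, and chromatograph the supernatant diluted in 20 mM ammonium acetate. Subtract tissue-free blanks. Activity equals 2 × net T3 fraction of counts × pmol T4 ÷ (mg protein × hours).

Stay in the linear range, below 20% T4 consumption, and add more unlabeled T3 if T2 or reverse T3 shows up. Compare the lines using batch means at one T4 concentration.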